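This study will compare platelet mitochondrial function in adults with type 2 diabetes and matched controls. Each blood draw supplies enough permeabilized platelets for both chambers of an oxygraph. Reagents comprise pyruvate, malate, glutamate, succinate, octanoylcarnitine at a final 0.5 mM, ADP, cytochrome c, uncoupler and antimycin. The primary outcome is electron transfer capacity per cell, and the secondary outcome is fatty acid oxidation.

The obvious analysis would take the final uncoupled rate after all substrates as maximal. We will avoid this because octanoylcarnitine can suppress uncoupled NADH-linked respiration in platelets. Chamber A will omit it, and its peak uncoupled flux on the other four substrates, less antimycin-resistant flux, will be the primary outcome. Chamber B will remain coupled, receiving ADP, 0.1 mM malate, octanoylcarnitine and cytochrome c in order. Its final flux minus its low-malate flux will be the secondary outcome. Since evidence for suppression is limited, a vehicle-controlled pilot will estimate it.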